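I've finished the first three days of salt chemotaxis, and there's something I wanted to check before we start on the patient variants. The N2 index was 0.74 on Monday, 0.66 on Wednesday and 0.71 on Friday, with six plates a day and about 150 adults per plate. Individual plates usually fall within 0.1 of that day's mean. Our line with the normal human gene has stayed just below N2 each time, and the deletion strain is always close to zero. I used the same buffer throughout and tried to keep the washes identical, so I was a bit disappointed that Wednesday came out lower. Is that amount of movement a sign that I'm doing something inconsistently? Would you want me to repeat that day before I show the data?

No, that's normal day-to-day variation for salt chemotaxis, and I wouldn't repeat Wednesday. Your daily means span only 0.08, which is less than the spread among plates on a single day. Small differences in temperature, plate moisture or the salt gradient can do that however carefully you wash. More importantly, your controls tell the same story every time: N2 responds well, the human gene rescues, and the deletion sits near zero.

Show all three days, with each plate as a point, coloured by day, and the daily means marked. Dropping or replacing Wednesday would only make the assay look less variable than it is.

For the variants, keep the protocol as it is and run all three controls alongside them on at least three separate days, scoring blind. Compare each variant with the normal human line from the same day, since that line sits slightly below N2, and include day as a blocking factor in the analysis rather than treating each worm as a replicate. Subtle defects may need five or six days, so settle the number beforehand.

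It's also worth writing down now what would count as a failed day, such as N2 below 0.5, so that you never have to decide after seeing the variant results. You're ready to start.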